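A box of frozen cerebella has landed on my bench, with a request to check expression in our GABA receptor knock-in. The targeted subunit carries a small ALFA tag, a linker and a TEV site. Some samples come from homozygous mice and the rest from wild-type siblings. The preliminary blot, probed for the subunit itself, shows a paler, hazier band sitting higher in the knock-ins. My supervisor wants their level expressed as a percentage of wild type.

I could simply divide the intensities, but that presumes both forms blot equally well. A tag this small can still blur a band and create a convincing shortfall, and drawing bigger boxes would not rule that out. Fortunately, mine is removable.

I need an antibody to the part left after cutting, plus unheated lysates free of SDS and cysteine-alkylating inhibitors. Each animal, wild types included, gets one tube with TEV and one without, handled alike. I'll try 1 µg of TEV per 50 µg of protein for an hour at 30°C, in pH 8 buffer with 1 mM DTT. I'll digest further if tag remains on the subunit or it has not collapsed into one band near wild type.

After denaturing, I'll run everything together and integrate full bands, haze included, correcting for loading. My answer will be 100 × cleaved knock-in mean / cleaved wild-type mean, with a confidence interval across animals and the mock percentage alongside. I'll also check that TEV spares the wild-type signal and immunostain sections for the native subunit. Until then, abundance is unresolved.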